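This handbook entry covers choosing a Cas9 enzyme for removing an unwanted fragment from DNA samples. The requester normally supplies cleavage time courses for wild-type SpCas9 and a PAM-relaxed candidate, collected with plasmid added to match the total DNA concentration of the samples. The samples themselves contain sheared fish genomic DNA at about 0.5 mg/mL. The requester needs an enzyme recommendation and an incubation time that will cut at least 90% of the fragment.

1. Set aside incubation times calculated from the plasmid curves. At this loading, sheared genomic DNA can leave most target uncut by wild-type and suppress relaxed variants below detection.
2. Determine the active fraction from an equimolar enzyme and target endpoint, since only about half the protein may work.
3. Titrate plasmid and actual sample DNA independently at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. This matters most, because equal masses need not inhibit equally. Evidence across DNA sources is thin, so test the requester's own material.
4. Add ribonucleoprotein last, so it meets target and background together. Sample from seconds to two hours to catch early plateaus.
5. Fit the uncorrected fraction of total target cleaved to Y = A(1 − exp(−kt)), adding a second phase if resolved. Keep A free, because a respectable rate can accompany a poor yield.
6. Recommend only conditions whose plateau exceeds 0.9. For one phase, the required time is t = −ln(1 − 0.9/A)/k. If none qualifies, dilute the sample and retest, since waiting cannot overcome a true plateau.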